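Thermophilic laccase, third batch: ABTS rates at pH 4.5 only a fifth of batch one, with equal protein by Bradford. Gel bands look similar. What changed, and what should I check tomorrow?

My best bet is that batch three is poorly loaded with copper. Apo and holo laccase look the same by Bradford and SDS-PAGE, and loading in E. coli varies a lot with copper supply and aeration. A better aerated culture can actually give less active enzyme.

First thing tomorrow, assay batches one and three side by side with fresh ABTS and buffer at the same temperature. If batch one has dropped too, suspect the assay, especially buffer pH, or storage losses. Meanwhile, incubate an aliquot of each with 0.5 mM CuSO4 for an hour at room temperature, alongside untreated aliquots and a copper-only blank. Avoid phosphate buffer, which precipitates copper. A large gain in batch three alone is the answer, and you can then treat the rest and desalt it. If the stocks are concentrated enough, compare A610/A280 too, since a weaker blue band means less oxidised type 1 copper.

The next candidate is an inhibitor carried over from the prep. Chloride inhibits many laccases at acidic pH, as does azide, while DTT reduces the ABTS radical and causes a lag. Mix the two batches and see whether the rates add up. If they fall short, desalt batch three into low-chloride buffer.

If neither test helps, consider misfolded or aggregated protein, particularly if induction or any heat step differed. Spin hard, then recheck protein and activity in the supernatant, and run size exclusion if available. Also watch for haze in the cuvette, since a heated or cruder batch can be soluble as a stock yet precipitate at pH 4.5. Repeat the spin in assay buffer, and if the enzyme pellets, try affinity purification without a heat step.

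Copper added afterwards does not always restore full activity, so try an overnight soak at 4 °C, then regrow if needed. Add 0.25 mM CuSO4 at induction, shake for about four hours at 25 °C, and leave the culture static overnight, as low oxygen improves copper accumulation. Keep EDTA out of the lysis buffer, including the protease inhibitor tablets.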